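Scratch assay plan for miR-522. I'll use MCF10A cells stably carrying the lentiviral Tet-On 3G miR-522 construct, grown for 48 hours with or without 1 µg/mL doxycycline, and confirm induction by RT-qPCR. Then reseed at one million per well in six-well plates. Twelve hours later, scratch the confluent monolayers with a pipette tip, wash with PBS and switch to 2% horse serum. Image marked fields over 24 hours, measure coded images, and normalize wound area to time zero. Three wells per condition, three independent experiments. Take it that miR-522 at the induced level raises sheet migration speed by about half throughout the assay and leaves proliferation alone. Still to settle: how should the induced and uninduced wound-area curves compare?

The induced curve should fall about 1.5 times as steeply while both wounds remain open. For example, when uninduced wounds have 60% of their area left, induced wounds should have about 40%, and they should close in roughly two-thirds of the time.

With similar starting widths and unchanged proliferation, area loss tracks sheet speed. Only the induced cells get doxycycline, so could the drug itself alter closure? At 1 µg/mL, about 2 µM, it is well below the tens of micromolar generally needed to inhibit matrix metalloproteinases appreciably. Any mild metabolic effect would tend to slow cells, and is very unlikely to cancel a 50% gain. I expect clearly faster closure with induction.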